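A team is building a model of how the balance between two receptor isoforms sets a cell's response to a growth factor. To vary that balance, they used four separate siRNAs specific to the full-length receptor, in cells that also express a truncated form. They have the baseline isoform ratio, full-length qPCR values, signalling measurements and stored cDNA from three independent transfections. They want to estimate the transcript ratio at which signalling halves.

Let the baseline amounts be F and U, giving R₀ = F/U. Transfection multiplies the full-length amount by T and the truncated amount by S. The new ratio is therefore R = FT/(US) = R₀ × T/S.

Using R₀ × T assumes S = 1. Yet an unmatched isoform often rises or falls reproducibly, usually less than the target, and the direction depends on the siRNA. The shortcut multiplies each true ratio by its own S, so it can reorder points and displace the halfway estimate. Evidence is too sparse to supply a correction factor.

Consequently, assay both isoforms in every stored sample and calculate T and S as 2^(−ΔΔCt) against non-targeting controls. Accept shifts that recur beyond control variation. Check that a shared region approximates fT + (1 − f)S, where f = R₀/(1 + R₀).

Now plot signalling against R and read off the halfway point, if the data span it. Also plot against T and S separately, and compare with knockdown of the truncated form, because either isoform's abundance or off-target effects might explain the response.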